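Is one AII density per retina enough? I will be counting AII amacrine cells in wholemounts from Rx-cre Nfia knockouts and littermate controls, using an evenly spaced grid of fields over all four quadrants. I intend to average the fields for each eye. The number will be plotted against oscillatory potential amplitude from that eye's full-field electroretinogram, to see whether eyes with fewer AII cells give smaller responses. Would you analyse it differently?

Your average is the right number for that plot.

There is a question for which it would mislead. Rx-cre can remove NFIA entirely from large stretches of nasal retina while sparing scattered cells in other regions, and the AII cells remaining there still contain the protein. Someone asking whether AII cells can arise without Nfia could wrongly take the pooled remainder as a yes. That person needs to track orientation and stain the survivors for NFIA before interpreting them.

You, however, are pairing the counts with a full-field recording, which sums responses from the entire retina. Well-deleted and partly deleted areas both contribute, and an AII cell belongs in your count whether or not it contains NFIA. Using only the best-deleted area would set the anatomy of one region against the physiology of the whole eye. Nor will averaging conceal the phenotype, as you can expect roughly four fifths of AII cells to be missing overall.

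Use the same grid in both genotypes, take the mean for each eye, and plot it against that eye's amplitude.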